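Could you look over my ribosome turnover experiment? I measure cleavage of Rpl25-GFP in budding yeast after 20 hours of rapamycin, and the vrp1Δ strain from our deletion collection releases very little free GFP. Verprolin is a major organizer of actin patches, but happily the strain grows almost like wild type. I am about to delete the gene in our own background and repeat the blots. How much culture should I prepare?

Expect the remake to be sick. A healthy vrp1Δ stock has probably acquired suppressors, and severe actin-patch mutants tolerate overnight rapamycin poorly. Extra culture cannot help, because death confounds cleavage.

Plan on an auxin-inducible degron. Try 250 µM auxin for 90 minutes, confirm Vrp1 loss, then add rapamycin. Sample as soon as controls show measurable cleavage, including vehicle and auxin-treated untagged cells.

Suppression is only an inference, so spot parent, collection and fresh strains at 25°C and 37°C. Count dead cells early and late in treatment, and keep 20 hours only if fresh cells survive.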